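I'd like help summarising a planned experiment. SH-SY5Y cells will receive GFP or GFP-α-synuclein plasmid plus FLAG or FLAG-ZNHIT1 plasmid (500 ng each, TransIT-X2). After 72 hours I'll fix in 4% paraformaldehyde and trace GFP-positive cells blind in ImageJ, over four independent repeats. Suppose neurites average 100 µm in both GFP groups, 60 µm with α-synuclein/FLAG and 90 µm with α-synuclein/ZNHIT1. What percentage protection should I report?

Protection is the fraction of the α-synuclein deficit that ZNHIT1 prevents. With FLAG, α-synuclein shortens neurites from 100 to 60 µm, a loss of 40 µm. With ZNHIT1, it shortens them from 100 to 90 µm, a loss of 10 µm. Protection is therefore (40 − 10)/40, or 75%.

That figure would mislead if ZNHIT1 simply lengthened all neurites, but both of your GFP groups average 100 µm, so there is no general growth effect to subtract. Total plasmid load is also matched across the groups.

For the statistics, use the four repeat means per condition as your replicates, and test the α-synuclein × ZNHIT1 interaction in a two-way ANOVA with repeat as a block. Calculating protection within each repeat will let you show its spread.

Report 75% protection, for example: "ZNHIT1 co-expression prevented 75% of the α-synuclein-induced reduction in neurite length, maintaining neurites at 90% of control length compared with 60% without ZNHIT1."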